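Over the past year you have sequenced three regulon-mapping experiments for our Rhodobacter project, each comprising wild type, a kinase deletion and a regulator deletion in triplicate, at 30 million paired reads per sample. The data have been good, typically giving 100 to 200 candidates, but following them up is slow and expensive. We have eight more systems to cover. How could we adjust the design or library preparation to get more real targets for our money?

I'd cut depth to 5 to 10 million reads per sample and spend the savings on a binding assay. That depth is ample with good rRNA depletion, and many of your candidates are probably indirect effects, which more reads won't resolve.

- Add DAP-seq for each regulator, using purified protein with and without acetyl phosphate or beryllium fluoride activation. Follow up operons with both an upstream peak and an expression change first. ChIP-seq is better for regulators that purify poorly or need partners.
- Keep triplicates, but replace the two single mutants with one unmarked, in-frame deletion of both genes. Each single leaves an unpartnered protein that may cross-talk with other systems, so even changes shared by both singles can be side effects.
- Share wild-type controls among mutants grown together. Eight double mutants under one condition would need 27 libraries instead of 72, which probably saves more than reducing depth.
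- Where you know the signal, sample 10 to 20 minutes after applying it, before secondary effects build up. Otherwise, try briefly inducing a phosphomimetic regulator, though not all are active.
- Use stranded libraries with depletion probes suited to GC-rich Rhodobacter. Single-end reads are sufficient if cheaper.

Before committing, subsample your existing data to 5 and 10 million reads and check that the validated targets survive. Then pilot DAP-seq and a double deletion on one of those three systems. It's unclear how often leftover partners inflate these lists, so run the double alongside wild type and both singles, and see whether it gives fewer candidates while keeping your validated targets. Grouping your current candidates into operons and searching their promoters for a shared motif could also shorten the lists at no bench cost.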